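Solid-phase extraction is meant to rid urine of interfering material before mass spectrometry. With an acidic wash and ethyl acetate elution, however, one common sorbent loses most of certain acidic or phenolic compounds, possibly by binding them too firmly. Other compounds come through in full, so the extract misstates the mixture.

Dissection can be equally selective. A crab's pericardial organs store a molting hormone in small patches that tear away easily. A damaged organ can seem almost emptied of it, although an evenly spread control peptide looks normal. Both preparations lose a particular part of the sample, and some indicators stay reassuring.

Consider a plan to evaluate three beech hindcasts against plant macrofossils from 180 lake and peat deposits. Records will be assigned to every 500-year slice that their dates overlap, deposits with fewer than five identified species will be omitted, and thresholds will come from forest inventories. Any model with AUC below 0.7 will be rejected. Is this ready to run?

A cleanup precedes the verdict here too, and it may not remove evenly. The five-species rule corresponds to the sorbent, and correctly predicted absences to the hormone, since they may be concentrated in the part thrown away. If rich deposits, with or without beech, lie mainly in predicted-suitable areas, specificity, the true skill statistic and AUC can sink while sensitivity and precision improve. A useful model could be rejected. Evidence for this direction comes from a single animal species, so it needs checking in plants.

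Amend the plan first. Among deposits lacking beech, compare the proportions of rich and poor ones predicted suitable: an excess among the rich means that specificity will drop. Do likewise for presences, where it means that sensitivity will rise. Then replace the single pass mark with a comparison of the three models at each minimum from one to five, reporting counts, prevalence and whether the ranking holds.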